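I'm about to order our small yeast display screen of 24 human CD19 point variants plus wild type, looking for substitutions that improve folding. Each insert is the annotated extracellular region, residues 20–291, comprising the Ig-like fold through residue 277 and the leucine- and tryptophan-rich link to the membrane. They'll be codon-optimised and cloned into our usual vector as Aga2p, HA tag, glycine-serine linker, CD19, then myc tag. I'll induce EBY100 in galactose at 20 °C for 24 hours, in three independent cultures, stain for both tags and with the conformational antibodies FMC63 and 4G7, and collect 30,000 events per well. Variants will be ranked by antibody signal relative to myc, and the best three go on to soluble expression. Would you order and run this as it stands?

Let's start with induction. Warmer or longer expression can give us more protein but strains folding, while colder or shorter expression leaves little to measure. A day at 20 °C sits sensibly between them. Three cultures and 30,000 events are ample, and dividing by myc corrects for the amount of full-length protein displayed. A substitution could alter an epitope without altering folding, and these antibodies bind overlapping sites, but that affects how we interpret particular hits, and soluble expression will test those.

What about the length of the insert? If we cut too early, we remove part of the fold. If we extend too far, we add sequence that normally lies against the membrane. Our fold ends at 277, so the last fourteen residues probably contribute little structure while exposing several leucines and tryptophans. The annotation tells us that they are outside the cell, which doesn't mean they behave well without a membrane anchor. They could promote aggregation or retention in the secretory pathway, and they sit right beside myc, our denominator.

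Would that cancel out because every variant shares it? A mild penalty might. But CD19 is already difficult to fold, and a larger penalty could push wild type and most variants down to background antibody binding, leaving us ranking noise. We might also favour substitutions that merely compensate for the tail. We don't know that either will happen, but we would be building the risk into all 25 inserts for little apparent benefit, and carrying it into soluble expression.

So I wouldn't order it as it stands. I'm fairly confident that ending at the fold is the safer design, though less sure how much difference it will make. Let's plan the panel as residues 20 to 277, with a short glycine-serine spacer before myc. We'll first run wild type at both lengths, and order the variants once the shorter version gives conformational antibody staining clearly above background.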